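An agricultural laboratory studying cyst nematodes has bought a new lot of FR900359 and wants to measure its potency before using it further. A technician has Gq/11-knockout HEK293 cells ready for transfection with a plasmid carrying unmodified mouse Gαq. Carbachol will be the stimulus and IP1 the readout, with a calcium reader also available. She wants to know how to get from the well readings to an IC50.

The usual approach is to transfect Gαq alone and rely on endogenous M3 receptors, and its weakness is that it assumes the protein folds and couples well in human cells. Whether that matters follows from how the signal arises.

Carbachol activates M3, M3 activates folded Gαq, and Gαq drives phospholipase C. Lithium blocks the breakdown of the resulting IP1. Roughly, then, measured IP1 equals background plus a term proportional to folded Gαq times coupling efficiency. With a nematode Gαq, both factors may be small. That is a plausible, unproven reason why such a protein can need RIC-8A and extra M3 together when neither works alone.

This plasmid encodes mouse Gαq, which folds and couples adequately in these cells. Neither addition is needed, and the ordinary procedure applies.

1. Transfect 2.8 million cells in a 10 cm dish with 3 µg Gαq and 5 µg empty vector, using 24 µg polyethylenimine. Prepare a vector-only dish too.
2. Wait 48 hours, then stimulate 50,000 cells per well of a 384-well plate with up to 100 µM carbachol for 40 minutes at 37 °C in LiCl buffer.
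3. Convert readings to concentrations and remove background by calculating R = stimulated IP1 − unstimulated IP1. Laboratories do not all get the same results, so verify that R increases with dose and exceeds the vector control across three independent transfections. If it does not, check expression and localization.
4. Fix a carbachol dose from that curve and titrate FR900359. Since inhibition reduces the Gαq term, the remaining activity is R with inhibitor divided by R with vehicle. Fit this against log concentration to obtain the IC50.
5. Confirm the block by calcium mobilization, giving that potency its own entry, because readout and agonist dose can shift the value.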